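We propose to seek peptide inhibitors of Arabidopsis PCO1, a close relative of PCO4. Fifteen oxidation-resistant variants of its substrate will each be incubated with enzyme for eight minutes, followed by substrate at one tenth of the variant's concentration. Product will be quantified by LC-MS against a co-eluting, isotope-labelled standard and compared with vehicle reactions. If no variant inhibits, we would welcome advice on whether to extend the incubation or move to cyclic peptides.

A referee's first thought will be that excess peptide suppresses the product's ion signal, but the labelled standard corrects for that.

My concern is that an unproductive stand-in for the substrate gets to the enzyme early. The design assumes that this can only strengthen inhibition. Yet a ligand that fits like a substrate may also ready an enzyme for work, and that readiness may persist after the ligand has gone.

This is probably why PCO4, after a few minutes with unreactive mimics, can outrun its vehicle control several-fold, so that even an inhibitor appears to activate. The evidence covers one enzyme and mimics of one substrate, so for PCO1 it is a possibility to test. If it holds, your eight minutes would bias rates upward, and you might abandon useful variants for an expensive new series. A longer incubation would leave the ambiguity in place.

I would make the next step a comparison of mixing orders, and ideally move it ahead of the screen. Take four variants and add each either together with substrate or eight minutes before it, at identical final concentrations. Include vehicle and an unrelated peptide under both schedules, and express initial rates relative to the corresponding vehicle. Agreement would justify your present method, and a lower ratio after preincubation would suggest slow inhibition. A higher ratio would suggest priming, in which case select inhibitors from all fifteen by simultaneous addition and report preincubation separately.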